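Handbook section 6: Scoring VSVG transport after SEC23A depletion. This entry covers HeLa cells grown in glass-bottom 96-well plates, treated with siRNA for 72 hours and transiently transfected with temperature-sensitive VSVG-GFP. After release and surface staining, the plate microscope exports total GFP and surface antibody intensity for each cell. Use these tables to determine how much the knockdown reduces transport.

1. Retain healthy, unsaturated bright cells. The defect emerges under heavy cargo load, probably because SEC23B copes with lighter loads.
2. Divide surface by total signal, both background-corrected, to measure transport.
3. Set low, medium and high GFP classes from each replicate's controls, starting with the top fifth as high. Share boundaries across conditions so loads are comparable.
4. Report 100 × (1 − knockdown median / control median) for every class, with high as the primary result. Pooling can bury roughly 30% inhibition beneath a majority nearer 10%.
5. Plot transport against expression, since these sizes are provisional.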